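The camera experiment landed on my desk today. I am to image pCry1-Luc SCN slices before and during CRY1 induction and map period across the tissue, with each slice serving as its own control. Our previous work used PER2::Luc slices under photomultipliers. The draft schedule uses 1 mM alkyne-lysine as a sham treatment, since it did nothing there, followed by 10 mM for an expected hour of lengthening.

The old slices carried luciferase on PER2, a partner of the very protein we are inducing, and the new ones do not. With pCry1-Luc I should expect greater sensitivity, whichever detector collects the light.

That undermines our sham. Allowing an extra 0.7–1 h, I predict close to an hour at 1 mM and up to about two at 10 mM. Subtracting the supposed sham would erase part of a real response. I will use vehicle as the control and analyse 1 mM as a treatment, sizing the experiment for a cautious 0.6 h with the SD of within-slice changes.

I will also include 5 mM and prepare a quarter more slices for 10 mM, where damping may defeat period fitting. Any change should hold over several cycles, disappear on washout, and show in a calcium channel.

The support for this adjustment is slim, the mechanism is untested, and the increase under our camera could be smaller. I will begin by imaging a few slices of each line, transduced from one virus stock.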